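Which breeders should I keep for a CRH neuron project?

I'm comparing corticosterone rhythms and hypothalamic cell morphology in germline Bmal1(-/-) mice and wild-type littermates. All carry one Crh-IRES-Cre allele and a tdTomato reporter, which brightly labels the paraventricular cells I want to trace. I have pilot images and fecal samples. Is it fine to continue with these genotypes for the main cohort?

Best answer: Yes, keep Cre heterozygous. Copy number becomes a concern when Crh-IRES-Cre must delete floxed Bmal1, because one copy can leave the protein in paraventricular neurons and preserve corticosterone rhythms. Findings on that differ among labs, so anyone using the floxed allele should check by staining.

Your mutants inherit a null allele from each parent and lack BMAL1 regardless of recombination. Cre only switches on your label. Continue breeding Bmal1(+/-) pairs, with Cre from one parent, and compare littermates as usual, interpreting differences as effects of whole-body loss.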